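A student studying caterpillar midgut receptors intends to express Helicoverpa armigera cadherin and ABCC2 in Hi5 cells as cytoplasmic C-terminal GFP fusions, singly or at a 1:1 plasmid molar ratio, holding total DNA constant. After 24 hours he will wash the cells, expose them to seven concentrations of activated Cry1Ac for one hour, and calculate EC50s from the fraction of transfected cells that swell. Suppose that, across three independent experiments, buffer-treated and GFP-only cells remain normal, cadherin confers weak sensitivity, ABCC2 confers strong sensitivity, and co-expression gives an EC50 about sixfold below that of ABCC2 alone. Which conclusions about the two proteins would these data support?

Swelling reports pore formation, and the normal buffer-treated and GFP-only cells show that it requires both toxin and an introduced receptor under these conditions. The main question is whether the sixfold shift reflects cooperation between the proteins.

The GFP tags could alter trafficking or encourage association. They lie on the cytoplasmic side, however, away from the toxin-binding surfaces, and each fusion confers sensitivity alone. To create the shift, GFP's weak tendency to dimerize would have to turn two otherwise independent receptors into a substantially more effective pair. That is unlikely, although the tags could modestly affect the absolute EC50s.

Expression differences also deserve consideration. With total DNA fixed, co-transfected cells receive no more ABCC2 plasmid than cells given ABCC2 alone, and probably less. Some green cells may also express mainly the weaker receptor. Both effects would tend to understate cooperation. For abundance alone to explain the result, cadherin would have to raise surface ABCC2 substantially, probably severalfold, and nothing here suggests that. Simply adding cadherin's weak independent activity would not suffice either, since it should contribute little at concentrations below the EC50 for ABCC2.

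The data would support the conclusion that each protein can mediate Cry1Ac toxicity in Hi5 cells, that ABCC2 is much the more effective receptor as expressed here, and that cadherin potentiates ABCC2-mediated toxicity, increasing sensitivity about sixfold. This is reasonably described as functional synergy. It does not establish a physical complex, sequential transfer of toxin, relative binding affinities or the contribution of each protein in the larval midgut.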